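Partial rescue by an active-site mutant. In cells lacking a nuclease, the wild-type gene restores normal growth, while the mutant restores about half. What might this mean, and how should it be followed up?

The likeliest meaning is that the nuclease has two jobs, one requiring cleavage and another requiring only the protein, such as recruiting a partner or protecting a substrate. Before claiming that, you need to exclude residual activity. A single substitution can leave a little catalysis, and even 1% may support substantial growth if the protein is overexpressed. A third possibility is that catalysis is dispensable, but the mutant is unstable, mislocalized or mildly toxic because it stays stuck on its substrate.

Start with a western blot comparing both constructs with the endogenous protein in parental cells. Then repeat the rescue at near-endogenous expression, using the native promoter or a titratable one. Include empty vector, wild type, your mutant, a mutant in a different catalytic residue and the double mutant. Use at least three independent lines or pools, and measure doubling times, since an endpoint can distort the apparent degree of rescue.

If all the mutants are equally expressed and level off at half rescue, a noncatalytic role is likely. If rescue rises with expression and disappears in a stable double mutant, residual activity is the better explanation. If the mutant was scarce and matching wild-type levels restores full growth, the problem was abundance. Slower growth when you express it in parental cells would suggest substrate trapping or competition for partners.

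Alongside this, assay the purified proteins at high concentration and with long incubations, using a wild-type dilution series to establish your detection limit. Check the double mutant too, since whether two substitutions abolish activity can be uncertain (it is disputed for SARS-CoV-2 nsp14). If your enzyme needs an activating partner, purify each separately and assay them alone and together. Cleavage only on mixing argues against an unrelated contaminating nuclease, though not against wild-type carryover. If you know the cellular substrate, measure that too. Better growth while processing remains as defective as in the knockout is strong evidence for a second function.

If that holds up, compare binding partners by co-immunoprecipitation, then disrupt partner or nucleic acid binding in the catalytic mutant to see which removes the remaining rescue. Should expression prove hard to match, knock the mutation into the endogenous locus.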